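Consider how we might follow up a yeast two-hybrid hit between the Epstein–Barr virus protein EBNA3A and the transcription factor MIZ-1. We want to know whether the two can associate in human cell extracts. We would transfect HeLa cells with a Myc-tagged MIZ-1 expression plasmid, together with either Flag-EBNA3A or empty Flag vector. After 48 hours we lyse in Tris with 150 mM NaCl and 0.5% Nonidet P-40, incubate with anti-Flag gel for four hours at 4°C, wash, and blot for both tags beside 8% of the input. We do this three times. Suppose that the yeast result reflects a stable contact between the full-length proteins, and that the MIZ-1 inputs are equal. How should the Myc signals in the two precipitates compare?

The anti-Flag gel captures Flag-EBNA3A along with whatever remains bound to it. Our buffer has roughly physiological salt and a mild non-ionic detergent, so a stable contact should survive lysis, four hours in the cold and washing. With empty vector, the gel has no EBNA3A to capture, and we recover only the MIZ-1 that sticks nonspecifically. Since the inputs are equal, a difference between the precipitates cannot be put down to MIZ-1 expression.

We might wonder whether the two overexpressed proteins could meet only after the cells are broken open. That would matter for a claim about intact, infected cells, but we are asking whether they can associate in extracts, and binding after lysis meets that test too.

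We therefore expect, in each of the three repeats, a clear Myc-MIZ-1 band in the Flag-EBNA3A precipitate and little or none in the empty-vector precipitate, showing that the proteins can associate in human cell extracts.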